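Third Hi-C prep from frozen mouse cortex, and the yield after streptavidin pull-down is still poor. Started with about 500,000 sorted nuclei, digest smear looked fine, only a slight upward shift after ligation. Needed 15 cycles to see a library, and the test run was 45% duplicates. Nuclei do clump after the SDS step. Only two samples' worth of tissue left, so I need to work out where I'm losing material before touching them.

I'd suspect the clumping first, since clumped nuclei stick to plastic and admit enzymes poorly, followed by weak fill-in or ligation. Your duplicates suggest too few molecules reached PCR.

Troubleshoot on spare mouse cortex, fixed and sorted identically. Your 500,000 nuclei hold about 3 µg of DNA, so reverse crosslink and Qubit equal fractions after sorting, SDS and ligation, then measure again after shearing and size selection.

If DNA disappears early, use BSA-coated low-bind tubes and swinging-bucket spins, leaving some liquid behind. Try 0.1 to 0.3% SDS at 62°C for five to ten minutes, quench with at least 1% Triton for 15 minutes, and check the suspension under a microscope.

If DNA survives but barely shifts, replace the ligase, ATP-containing buffer and biotin nucleotide, and ligate for four hours at room temperature. Blunt ligation gives an incomplete shift, so also test a junction amplicon: with MboI or DpnII, ClaI cutting confirms fill-in and ligation. Your test reads help too, as abundant dangling ends indicate poor ligation.

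If both look good, check cleanup losses and try fresh streptavidin beads, then set PCR cycles by qPCR.

I'd only thaw the real tissue once a practice prep works in about 10 to 12 cycles. Failing that, use a low-input kit such as Arima's. Keep any old library-bound beads, since reamplifying them may recover a little more.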